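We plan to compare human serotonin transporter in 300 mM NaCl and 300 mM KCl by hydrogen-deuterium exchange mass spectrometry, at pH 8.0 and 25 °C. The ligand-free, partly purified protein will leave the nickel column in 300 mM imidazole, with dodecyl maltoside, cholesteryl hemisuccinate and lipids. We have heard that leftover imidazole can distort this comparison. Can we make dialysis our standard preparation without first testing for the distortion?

Yes. In K+, samples of this transporter that contain imidazole take up extra deuterium in several regions, while in Na+ they change little. Imidazole itself is the leading suspect, ahead of leftover sodium or handling. You do not need to settle that to adopt these steps.

1. Split one eluate in two, so that batch differences stay out of the comparison.
2. Dialyze one half into the NaCl buffer and the other into the KCl buffer, keeping the detergent conditions matched. Dilution would leave equal imidazole in both, but an effect confined to K+ survives subtraction.
3. Label each half in deuterated buffer containing its own salt, in triplicate, so that you can judge differences against replicate error.
4. Credit the ion swap only with differences present after dialysis. Keep those in regions prone to the artifact too, since K+ really does raise uptake in extracellular loop 3 and the intracellular part of transmembrane segment 12.

An imidazole add-back test is for assessing old data or justifying dilution. For this new experiment, go straight to dialysis.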